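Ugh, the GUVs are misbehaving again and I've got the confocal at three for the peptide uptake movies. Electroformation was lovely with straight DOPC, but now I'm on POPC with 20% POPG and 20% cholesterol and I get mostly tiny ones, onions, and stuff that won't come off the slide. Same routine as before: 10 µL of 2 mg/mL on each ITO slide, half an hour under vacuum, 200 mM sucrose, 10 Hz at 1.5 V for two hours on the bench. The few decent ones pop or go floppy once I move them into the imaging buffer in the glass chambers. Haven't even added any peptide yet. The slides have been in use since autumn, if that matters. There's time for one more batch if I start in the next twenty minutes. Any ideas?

I'd suspect the film and tired ITO for the yield, and osmotic mismatch plus bare glass for the losses.

1. Use fresh slides if available, otherwise clean with ethanol. Spread half as much lipid, thinly, from a clear stock, and keep the vacuum step.
2. Grow at 37 to 40 °C to help swelling, in salt-free sucrose, ramping to 1.5 V over 15 minutes. Spend the last 20 minutes at 4 Hz to detach them.
3. Meanwhile, coat the chambers with 1 mg/mL BSA for 20 minutes and rinse. Match the buffer to your sucrose's osmolarity, since PBS is about 290 mOsm and deflates them.

Transfer with a cut tip. Bursting on landing implicates glass, while floppiness means osmolarity. As backup, swell some on dried PVA alongside, which suits charged lipids.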